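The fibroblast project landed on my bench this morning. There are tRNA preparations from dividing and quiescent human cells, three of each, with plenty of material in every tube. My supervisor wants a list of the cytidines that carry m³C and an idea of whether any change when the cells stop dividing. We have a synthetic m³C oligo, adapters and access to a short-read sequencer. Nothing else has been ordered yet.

The reverse transcriptase matters most, because my signal is a wrong base in a cDNA that continues past the site. I would have guessed error-prone HIV-1 RT or the m¹A-evolved RT-1306, assuming that anything from M-MuLV would stall. However, I can't infer behavior at m³C from general accuracy or another modification. ProtoScript II tends to drop off less than HIV-1 RT and yields slightly more mutations than either, so I'll buy that. The evidence covers a single sequence context, and HIV enzymes might do better with more free magnesium, which makes my own control worthwhile.

First, I'll spike in the oligo and ligate the 3′ adapter. About two-thirds of the product gets AlkB D135S demethylase for two hours at 25 °C, and the remainder becomes untreated replicates.

Next, I'll reverse transcribe in ProtoScript II's supplied buffer containing 1 mM dNTPs and 10 mM DTT, holding at 42 °C for one hour and 35 °C for 16 hours. The overnight step's benefit is unproven, and I could omit it from one aliquot to see. Ligating the second adapter onto the cDNA will preserve truncated products.

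After sequencing, I'll sort spike-in reads into those stopping before the site, stopping just after copying it, and reading through, noting mismatches. To compare any conditions, I'll divide mutated read-through reads by all reads reaching the site, including stops.

Each cytidine then gets a mutation rate, which is non-C calls over coverage, and an AlkB sensitivity, which is 1 − (treated rate / untreated rate). My starting minimums are 20 reads, 20% mutation and 50% sensitivity, adjusted for background at unmodified cytidines and replicate agreement.

Position 32 of serine and threonine tRNAs should show mainly C-to-T changes that AlkB removes. The oligo may retain some signal, because deprotection can turn m³C into m³U.

I'll report differences between growth states as relative, since stoichiometry needs calibration, and label new sites as candidates pending independent confirmation.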